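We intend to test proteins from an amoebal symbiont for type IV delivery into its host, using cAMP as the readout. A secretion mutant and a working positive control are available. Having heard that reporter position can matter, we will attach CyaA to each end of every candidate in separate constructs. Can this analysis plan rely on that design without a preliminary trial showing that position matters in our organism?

Yes. The design does not depend on position mattering here, and every fusion is judged against its own controls. The effect is known from two Brucella effectors, with its reach beyond them unsettled. If it occurs in our symbiont, the second construct guards against a missed substrate, and otherwise it costs only extra cloning and wells. A pilot on one protein could not choose an end for the rest, since even relatives can differ.

Both fusions will share a backbone and be expressed in wild type and the mutant, as confirmed by anti-CyaA blot. Uninfected amoebae and CyaA alone will define background, and the positive control will accompany each run. Either orientation will support delivery if it exceeds background and clearly falls in the mutant. A single negative orientation will be inconclusive regardless of expression.

For double negatives, we will examine fusion integrity and calmodulin-stimulated activity in bacterial lysate, repairing and retesting faulty constructs. Intact, active pairs will be reported as "translocation not detected" at the sampled time. We will proceed directly to the full paired screen.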